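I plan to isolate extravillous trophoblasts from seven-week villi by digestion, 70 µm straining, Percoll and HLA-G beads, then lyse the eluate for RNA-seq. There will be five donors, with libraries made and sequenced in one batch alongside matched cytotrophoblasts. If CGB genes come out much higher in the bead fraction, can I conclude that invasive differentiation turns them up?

**Best answer:** Batch effects are the usual objection, but you are processing everything together. My concern is that one marker defines your sample. A marker can collect populations that nobody examined when it was called specific. The mouse reporter G42, for instance, labels fast-spiking neurons in neocortex but slower ones in olfactory cortex.

Your extra population is hormone-rich syncytiotrophoblast, which would raise CGB without any change in the invasive cells. So that conclusion wouldn't follow.

Multinucleated syncytial fragments can pass your strainer and gradient and come off the beads with your cells, probably through their weak HLA-G positivity, though perhaps also by trapping. Check a Hoechst-stained aliquot under the microscope for bodies 25–80 µm across. Before lysis, separate them from the small mononucleated cells with a micropipette, recount, and save some fragments as a reference for CGB expression.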